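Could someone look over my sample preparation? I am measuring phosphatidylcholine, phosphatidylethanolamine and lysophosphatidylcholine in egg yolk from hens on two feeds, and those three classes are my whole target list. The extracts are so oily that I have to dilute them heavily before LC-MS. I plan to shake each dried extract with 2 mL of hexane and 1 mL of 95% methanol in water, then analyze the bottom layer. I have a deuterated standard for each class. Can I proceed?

Yes, proceed with 95% methanol. That solvent causes trouble when ceramides must be measured in the bottom layer, because 5% water cuts their signal by more than half compared with dry methanol. Your list contains only three phospholipid classes, and all of them favor methanol from 0% to 5% water. You have no reason to change the recipe.

1. Add your three standards to the yolk before extraction so that they account for handling losses.
2. Dry the extract and add the hexane and aqueous methanol as planned.
3. Vortex for 30 seconds three times, and centrifuge for five minutes.
4. Lift off the hexane, which holds most of the triglyceride, and dry the bottom layer under nitrogen at 30°C.
5. Redissolve the residue, using less dilution than the crude extract needed, and quantify each class against its standard.

Yolk is very fatty, so check residual triglyceride in a pooled sample and reduce the load if necessary. Then compare the two feeds in the ordinary way.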